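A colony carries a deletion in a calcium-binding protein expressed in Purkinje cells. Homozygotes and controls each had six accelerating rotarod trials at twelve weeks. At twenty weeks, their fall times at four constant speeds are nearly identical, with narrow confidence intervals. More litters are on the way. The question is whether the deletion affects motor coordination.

Start with what keeps a mouse on the rod. Let A be its genotype's mean latency without experience, and let P be the time added by earlier practice. With c for controls and m for mutants, the measured difference is

D(trained) = (Ac − Am) + (Pc − Pm).

The question concerns the first bracket, but these data give only the sum. Six trials apiece equalise the opportunity to learn, while Pm may still exceed Pc. If accelerating practice lets mutants catch up, the sum can approach zero at every speed. Narrow intervals merely locate that sum precisely.

In naive mice, both P terms vanish, so

D(naive) = Ac − Am, and D(naive) − D(trained) = Pm − Pc.

This dictates the design. Randomise new littermates of each genotype to the six trials or none, and test all of them at twenty weeks. The naive arm estimates the deficit, and the interaction between genotype and training estimates the masking.

Support for such masking is narrow, and this line may truly be unaffected. Pending the test, report no detectable difference after prior rotarod training, with compensation unresolved.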